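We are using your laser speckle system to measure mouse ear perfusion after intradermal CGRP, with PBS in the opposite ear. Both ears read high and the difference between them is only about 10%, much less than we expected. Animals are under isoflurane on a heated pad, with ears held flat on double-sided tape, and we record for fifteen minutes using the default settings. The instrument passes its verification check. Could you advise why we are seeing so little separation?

Most likely both ears are already dilated, leaving CGRP little room to act. Isoflurane and excess warming are the main suspects, followed by injection trauma and tape irritation.

Use the lowest adequate isoflurane level, usually 1 to 1.5%, and hold rectal temperature near 37 °C. Rest the ears loosely on a dark, matt support off the pad. Wait for ten minutes of stable baseline, inject equal small volumes (5 to 10 µl), and record for 30 to 45 minutes, since CGRP should outlast the injection response. Compare each ear with its own baseline, excluding the puncture.

High readings before injection implicate anaesthesia, heat or mounting, whereas a rise after PBS suggests trauma. If the control ear rises only after CGRP, lower the dose to limit systemic spread. If separation remains poor despite low baselines, try fresh peptide.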